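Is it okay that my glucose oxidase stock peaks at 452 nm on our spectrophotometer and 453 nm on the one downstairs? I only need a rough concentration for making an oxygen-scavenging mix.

Yes, that's fine. A 1 nm difference is normal between instruments, and the flavin peak is so broad that it won't affect your estimate.

Read the peak on either machine against a buffer blank and use about 14 mM⁻¹ cm⁻¹ per FAD. For the usual Aspergillus niger enzyme, 1 mg/mL gives an absorbance of roughly 0.18 in a 1 cm cell. Measure it without glucose, which reduces the flavin and bleaches the peak.

A typical scavenging mix has 0.1 to 0.5 mg/mL glucose oxidase, 20 to 40 µg/mL catalase and 10 to 50 mM glucose. Add the glucose last, keep it capped and use at least 50 mM buffer, since the reaction makes gluconic acid.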